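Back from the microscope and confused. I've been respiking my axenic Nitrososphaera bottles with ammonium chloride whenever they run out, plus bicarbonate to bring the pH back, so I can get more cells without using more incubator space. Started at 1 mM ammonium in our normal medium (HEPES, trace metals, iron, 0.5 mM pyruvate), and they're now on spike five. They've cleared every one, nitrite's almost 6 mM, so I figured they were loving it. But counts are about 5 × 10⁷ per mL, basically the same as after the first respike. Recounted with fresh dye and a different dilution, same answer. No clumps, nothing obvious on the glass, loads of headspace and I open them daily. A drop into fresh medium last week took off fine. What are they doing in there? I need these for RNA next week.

They're most likely oxidizing ammonia without dividing because they've run out of pyruvate. It gets used up scavenging the peroxide they make, so demand grows with every spike, and yours has had to cover 6 mM ammonium. Growth can stop while oxidation continues, so clearing a spike shows only that they're active. Your count is plausible for the first 1.5 to 2 mM, and the recount and healthy subculture argue against a counting error or a dead culture.

The exact minimum is uncertain, but keep total pyruvate at no less than half the total ammonium added. That means adding 2.5 mM now, then 0.5 mM with each 1 mM spike. Watch for contaminants, which pyruvate encourages.

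My next suspect is a nutrient you haven't replaced, probably available iron or copper, or vitamins if you use them. Nitrite at 6 mM is unlikely to stop growth unless deep pH dips convert more of it to nitrous acid, so keep the pH steady. Carbon and oxygen are unlikely limits, given the bicarbonate and daily opening.

I wouldn't use these bottles for RNA unless you want the transcriptome of stalled or recovering cells. Start fresh ones today at 2 mM ammonium and 1 mM pyruvate, using 5 to 10% inoculum from last week's subculture if it's still active. Use the old bottles for any shortfall, accepting some lag and nitrite carryover. Harvest at about 1.2 to 1.5 mM nitrite, while it's still rising exponentially, filtering quickly and freezing immediately. Your current scheme gains nothing after 2 mM, so you lose little yield, and replacing the old bottles takes no extra space. Do a trial extraction on an old one to see what volume you'll need.

To confirm the cause, split another old bottle into 10 to 20 mL portions before topping it up. Give all of them 1 mM ammonium, then leave one as a control, add 3 mM pyruvate to a second, and add the normal dose of metals, iron and any vitamins to a third. Alongside, inoculate fresh medium with and without 5 mM nitrite. Compare cell counts after four to seven days, since nitrite alone will mislead you. If a supplement restores growth, include it with future spikes. Otherwise, stop at one respike, harvest most of the bottle and refill it.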